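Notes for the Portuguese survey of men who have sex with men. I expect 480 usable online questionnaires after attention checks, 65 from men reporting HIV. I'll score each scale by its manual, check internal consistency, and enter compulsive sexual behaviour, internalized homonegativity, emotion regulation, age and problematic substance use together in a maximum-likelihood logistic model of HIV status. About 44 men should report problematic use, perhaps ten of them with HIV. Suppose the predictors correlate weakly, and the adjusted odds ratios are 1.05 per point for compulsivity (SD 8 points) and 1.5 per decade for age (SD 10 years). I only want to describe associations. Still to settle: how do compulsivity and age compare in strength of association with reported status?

We first need a common scale, because one questionnaire point and one decade aren't comparable steps. A standard deviation of compulsivity is eight points, so its odds ratio is 1.05 to the eighth power, or about 1.48. A standard deviation of age is one decade, giving 1.50.

Now suppose that match turned out to be wrong, although the attention checks and internal consistency looked fine. Working backwards, we reach the model fit, which neither check can see. Could 65 cases be few enough to inflate the coefficients or cause separation? We have 13 cases per predictor and weak correlations. The likeliest place for an empty cell is substance use, but there we expect 10 men with HIV and 34 without, against 55 and 381 among the rest. That is far from separation, and the modest continuous effects imply plenty of overlap too. Small-sample inflation should be roughly a few percent of each log odds ratio and would push both the same way. To create a real gap, it would need to be much larger and act mainly on one of them. A Firth fit should barely move either.

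We could also go wrong by reading too much into the tie. With these counts, each standardized log odds ratio has a standard error of roughly 0.14, giving 95% intervals of about 1.1 to 2.0. The ratio between the two odds ratios would have an interval of roughly 0.7 to 1.5. So the gap between 1.48 and 1.50 means nothing, while a moderate true difference remains possible.

We would report that compulsivity and age are about equally strongly associated with reported HIV status in this sample, each with roughly 50% higher adjusted odds per standard deviation. The planned model is adequate for that description, and we should give both standardized estimates with their intervals, without ranking them.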